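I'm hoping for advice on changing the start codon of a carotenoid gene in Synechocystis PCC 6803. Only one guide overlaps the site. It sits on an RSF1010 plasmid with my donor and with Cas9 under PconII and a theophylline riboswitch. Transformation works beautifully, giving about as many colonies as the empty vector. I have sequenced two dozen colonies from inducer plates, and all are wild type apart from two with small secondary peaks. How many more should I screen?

The detail that stands out is PconII, together with those mixed traces. Good transformation shows only that leak is tolerable. Induced Cas9 must also clear roughly twenty chromosome copies, and PconII designs tend to fall short. I would rebuild before screening more.

1. Assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. This is the change that matters most, because it supplies strong expression under tight control. No LacI or IPTG is required. Don't substitute riboswitch C, which is leaky as well as weak.
2. Keep your guide, and use donor arms of about 350 bp. Check that the edit prevents recutting.
3. Add PnrsB driving MazF with an LVA tag to limit premature toxicity. Your backbone will otherwise persist after you drop the antibiotic.
4. Select without theophylline, including a control that lacks Cas9 expression.
5. Bring three fresh colonies separately to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. Raising the dose is likely to reduce survival without helping editing.
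6. At 10–14 days, sequence green, unbleached colonies, looking for complete loss of the wild-type peak. Restreak any mixtures on inducer.
7. Plate a segregated clone on nickel, and confirm plasmid loss. Expect somewhere between a quarter and three quarters of colonies to be cured.

You are aiming for abundant transformants, heavy killing after induction and edited survivors. Since your guide cannot move, adjust expression if necessary. Scarce transformants suggest leak with an overly strong guide, so try LVA-tagged Cas9. Little killing suggests escape mutations or weak cutting. If the plasmid is intact, try the higher-output but leakier riboswitch E*, with Ptrc weakened by the −10 box of BBa_J23104.

These recommendations rest on few loci, and the evidence against PconII is thin. Run your old plasmid alongside, and compare yields by multiplying the fraction surviving induction by the fraction of survivors edited.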